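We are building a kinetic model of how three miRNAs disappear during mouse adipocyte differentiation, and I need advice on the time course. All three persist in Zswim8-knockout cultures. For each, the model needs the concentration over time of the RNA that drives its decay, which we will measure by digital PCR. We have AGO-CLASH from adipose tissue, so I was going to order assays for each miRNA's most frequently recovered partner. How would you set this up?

Identify the triggers before buying assays, or you may fit decay rates to irrelevant transcripts. Frequent recovery reflects expression, occupancy and ease of ligation, and most partners are conventional targets. A trigger normally works through extensive pairing with the miRNA's 3′ region, which rearranges AGO, and it may yield few chimeras.

1. Start from all credible peaks, without a high read cutoff. Widen each about 10 nucleotides upstream to include the 3′ pairing, and predict the duplexes.
2. Select exact seed matches of the 6mer, 7mer-A1, 7mer-m8 or 8mer type in 5′ UTRs, 3′ UTRs or noncoding RNAs, including predominantly nuclear ones.
3. Allow at most seven consecutive mismatches past the seed, and require an unbroken run of at least six pairs within the miRNA's last 13 nucleotides.
4. Keep a site only if its seed match and its 3′-pairing segment each have positive vertebrate phyloP scores.
5. Give RNAhybrid the target and the miRNA's 3′ region alone. Order sites from the most negative minimum free energy upward, and let that order set your priorities.
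6. Check that any known triggers come near the top for their miRNAs. Reports from other labs are inconsistent, so this matters, although it is a lenient test of filters built around those triggers.
7. Choose about three candidates per miRNA, verifying expression in your cultures, which may differ from the tissue.
8. Apply CRISPR interference, accepting candidates when two guides increase the miRNA without increasing its passenger strand.
9. Delete each accepted site in normal and ZSWIM8-deficient cells. If losing ZSWIM8 still increases the miRNA, combine deletions, because a dominant trigger can hide a minor one.

Order assays for confirmed triggers, giving each its own term in the model. You may well find none for some or all of your miRNAs. In that case, examine redundancy, incomplete silencing and tissue differences, then relax the conservation and pairing requirements. Until a trigger is confirmed, model that miRNA's decay without assigning it to a transcript.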